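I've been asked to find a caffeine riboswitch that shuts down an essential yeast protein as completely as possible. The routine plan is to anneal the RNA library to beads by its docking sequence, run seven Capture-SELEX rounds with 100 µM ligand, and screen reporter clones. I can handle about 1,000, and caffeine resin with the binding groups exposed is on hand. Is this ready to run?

I notice that candidates must pass an entry test unrelated to the property I want. Whenever recovery depends on sequence, some members dwindle and the remainder looks like the whole. Short-read bacterial assemblies do this: transfer RNA genes in long repeats drop out, and deeper sequencing doesn't restore them.

My entry test is annealing. An aptamer that uses its docking sequence in its own fold will leave in the wash. I could get a respectable pool and still settle for a leakier shutdown than the library allows.

So it isn't ready. Capture can discard the strongest regulator, though how often is unknown. I'll split the library and add about ten column rounds, eluting with 500 µM caffeine and archiving each round. After roughly 100 clones per pool, I'll concentrate on the late column pools, whatever their medians. A hit present once in 200 takes about 600 clones to find with 95% probability, so I'll reserve that many.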